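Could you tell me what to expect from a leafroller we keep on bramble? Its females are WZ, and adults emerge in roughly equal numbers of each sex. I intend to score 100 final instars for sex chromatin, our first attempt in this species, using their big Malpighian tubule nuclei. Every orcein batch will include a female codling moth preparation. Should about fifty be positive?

Most people would worry first about failed staining, but your codling moth slides will reveal that. What they cannot show is whether the thing being stained is visible in your animal at this age. A chromosome can be present throughout life while the structure that advertises it comes and goes, and counts based on that structure then fall short.

You may get about fifty, but if the W body fades in your final instars you will get fewer, and might wrongly infer a shortage of females. For your species this is only a suspicion. Codling moth keeps a large body, whereas in another tortricid, *Lobesia botrana*, it is clear in third instars, tiny or absent in the big fifth-instar nuclei, and fragmented in adults.

A well-stained negative from an old larva is thus not enough to call a male. Before the main run, identify some final instars by their ovaries or testes, and score their tubules blind, reading many nuclei each. If the females reliably show a body, even a small one, proceed. Otherwise, sex all hundred by their gonads, or try third instars with independently sexed controls of their own.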